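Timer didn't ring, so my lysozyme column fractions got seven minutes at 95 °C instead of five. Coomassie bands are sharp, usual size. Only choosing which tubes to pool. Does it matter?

No, it doesn't matter. Five to ten minutes at 95 °C in sample buffer is a normal range, and sharp bands at the usual size show that the samples coped. Assuming you heated only the gel aliquots, the fractions themselves are untouched, so choose from this gel.

1. Pool the tubes with a strong band near 14 kDa and few other bands. Leave out the shoulders if purity matters most, or include the reasonably clean ones if you need yield.

2. Keep borderline tubes separately at 4 °C until you have checked the pool's concentration or activity, since you can always add them later.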